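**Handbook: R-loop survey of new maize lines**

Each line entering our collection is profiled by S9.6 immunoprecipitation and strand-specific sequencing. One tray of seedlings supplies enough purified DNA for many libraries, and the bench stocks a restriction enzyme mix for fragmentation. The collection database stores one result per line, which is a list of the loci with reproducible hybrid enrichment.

1. Check what will be recorded. Restriction sites dictate most peak edges, so boundary coordinates would require mung bean nuclease, which trims to junctions more faithfully than S1. This survey records only loci, and material is plentiful.
2. Fragment with the stock restriction mix, because extra flanking DNA does not prevent a locus from being identified.
3. Purify, and treat one portion with RNase H to test whether the signal comes from hybrids.
4. Capture and sequence both portions, then enter the reproducible, RNase H-sensitive loci, since these represent hybrid enrichment.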